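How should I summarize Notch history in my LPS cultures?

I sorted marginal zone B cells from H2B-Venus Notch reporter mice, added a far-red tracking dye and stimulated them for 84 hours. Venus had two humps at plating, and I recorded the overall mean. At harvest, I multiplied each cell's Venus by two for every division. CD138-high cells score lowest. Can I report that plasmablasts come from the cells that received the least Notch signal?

Those two humps at plating are the clue. Around half of marginal zone cells are normally dimmer than a typical follicular cell, yet they keep Hes1 high. They also have more Ki-67, Irf4 and Blimp1, so your plasmablasts may descend from well-signaled, primed cells that were already dim. Your multiplication cannot recover that history, and it assumes that differentiation leaves the protein intact.

Replace the starting mean with the percentage below the valley and the median of the upper hump. Next, pick one dye peak and plot percent Venus-low against binned CD138. It will probably slope upward even though divisions are matched.

To learn why, sort the two humps, test each for Hes1 or Dtx1, and stimulate them separately. Those genes have other inputs, so treat them as supporting evidence. With background subtracted, dilution predicts F0/2^n from starting brightness F0 after n divisions. Skip generations predicted to sink into background. If CD138-high progeny of bright founders undershoot, that suggests additional loss.

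Accelerated loss remains unproven, and the evidence is correlative and from a single line. For now, report only that your plasmablasts are reporter-low.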